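When does silence mean that nothing happened? Consider a transistor that senses cortisol through a DNA strand that changes shape on binding it. At some temperatures the signal vanishes, probably because the strand already has its bound shape. Yet calorimetry, which measures the heat of binding, shows that cortisol still attaches.

Or consider a phage, a virus of bacteria. We recognise its hosts by plaques, clear holes in a bacterial lawn. But a plaque takes repeated rounds of infection spreading through agar, and some hosts yield progeny without ever showing one. Both tests ask for more than we wanted to know.

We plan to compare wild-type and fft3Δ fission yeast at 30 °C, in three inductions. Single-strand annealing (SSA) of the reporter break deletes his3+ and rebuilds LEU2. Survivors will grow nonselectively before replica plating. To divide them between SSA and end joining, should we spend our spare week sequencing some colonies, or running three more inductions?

Our replica also asks for something extra, so real positives can fail it. Repair corresponds to binding or phage replication, and growth without leucine to the current or the plaque. In fft3Δ, His− Leu− colonies can carry the SSA product. Nobody knows why, so the resemblance is one of logic. Calling them end joining would understate SSA and invent a pathway switch, which more inductions would faithfully repeat.

So sequence. Take at least 10–20 double negatives per strain from the nonselective plates, with parental and Leu+ controls. Assign end joining only where you see its junction. Save DNA during induction too, and follow both cutting and the rebuilt junction by qPCR to see whether SSA comes late.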